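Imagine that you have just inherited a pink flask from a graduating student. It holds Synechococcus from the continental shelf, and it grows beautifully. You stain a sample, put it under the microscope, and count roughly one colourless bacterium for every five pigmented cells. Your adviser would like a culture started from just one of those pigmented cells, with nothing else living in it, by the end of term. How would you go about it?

You could dilute it into tubes, but lone cyanobacteria often die without their neighbours, and antioxidants only partly compensate. You could make pour plates, but the neighbours tend to turn up in your colonies, probably by swimming.

So give your cells company they cannot touch. Mix live Alteromonas, 100,000 per mL, into soft, 0.3% agarose growth medium. Just before spotting, cover it with a 0.2 µm filter. Chemicals cross, and the helpers stay underneath. Dilute your culture to 125 cells per mL and put 10 µL drops on top.

Now comes the part you must remember. Dry those drops completely, for thirty to sixty minutes in the flow hood. A wet drop is a swimming pool for contaminants.

Seal the dish, give it the usual light and temperature, and count after four to six weeks. You delivered 1.25 cells per drop, so you hope for about that many colonies, with three drops in ten empty. Far fewer colonies would leave you unsure that single cells founded them. Pick plenty, and check each with marine broth and DNA staining.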